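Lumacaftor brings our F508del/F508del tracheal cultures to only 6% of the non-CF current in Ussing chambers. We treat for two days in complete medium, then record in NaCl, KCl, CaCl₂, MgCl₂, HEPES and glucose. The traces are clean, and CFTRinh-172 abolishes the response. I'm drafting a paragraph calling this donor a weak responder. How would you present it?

Remeasure before using that label. Your recording solution omits phosphate, which can cost lumacaftor-rescued airway cells over half their current without lowering the non-CF value. Complete medium beforehand doesn't prevent this.

Repeat the treated, vehicle and non-CF groups with 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ bilaterally, using 4.9 mM less KCl and pH 7.4 at 37°C. Retain the apical sodium that the effect needs. Include matched phosphate-free inserts, as the supporting evidence is slim. Meanwhile, describe 6% as a phosphate-free measurement and probable underestimate, without multiplying it up.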